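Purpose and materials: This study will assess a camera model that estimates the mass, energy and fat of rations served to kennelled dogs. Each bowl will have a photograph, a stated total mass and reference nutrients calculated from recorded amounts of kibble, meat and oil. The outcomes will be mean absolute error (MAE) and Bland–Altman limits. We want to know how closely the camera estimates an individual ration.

Analysis: The natural first move is to score every bowl against its record as entered. However, an overstated ingredient weight passes into each total that it contributes to. If k of n references are too high by a large amount E, MAE increases by roughly kE/n and residual variance by roughly kE²/n, so the limits are especially vulnerable. In the human-meal benchmark Nutrition5k, errors in less than 1% of test dishes make the limits for these three targets up to ten times wider. The arithmetic carries over to dog rations, but the frequency of such errors in our records remains to be checked.

We will freeze the predictions and withhold them from a reviewer. That reviewer will examine the extremes of each target, look for unusual ingredient amounts, and compare ingredient sums with stated masses. Gross errors confirmed by the photograph will be corrected, and mass and all nutrients recalculated.

The frozen predictions will then be scored against both versions, with the change in MAE and limits measuring the effect of the errors found. We will publish both, state how many bowls were amended, and judge the camera on the amended references.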